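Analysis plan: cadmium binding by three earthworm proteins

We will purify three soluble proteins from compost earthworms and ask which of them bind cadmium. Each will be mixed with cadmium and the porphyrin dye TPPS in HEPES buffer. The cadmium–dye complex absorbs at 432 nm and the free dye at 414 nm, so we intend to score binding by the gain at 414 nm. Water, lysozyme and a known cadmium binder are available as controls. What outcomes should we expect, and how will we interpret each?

A binder may give no 414 nm peak in plain buffer. Protein samples can shift this reagent's absorption maximum, possibly by binding the dye, and that may hide its release. The evidence is thin and the size of the shift is not established. Reagent containing SDS gives signals with Pacific oyster material, but for earthworm proteins both the risk and the remedy need checking.

We will start with final concentrations of 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. That level of SDS can suppress the shift better than lower levels.

Before scoring anything, we will test each protein for interference. We will scan 2 µM cadmium-free TPPS from 400 to 450 nm in four conditions: buffer alone, our highest protein load, SDS alone, and that protein load with SDS. With no cadmium to compete for, any change that protein causes in the position or height of the 414 nm peak counts as interference. The two SDS scans will show whether detergent restores the peak.

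Next, with SDS present, we will verify that the Cd–TPPS blank stays at 432 nm and that the known binder reads positive.

We will then scan each candidate at 0.05 mg/mL in the complete reagent over the same range, alongside water and 0.1 mg/mL lysozyme. A gain at 414 nm over both controls will count as provisional binding. No gain will be reported as "not detected under these conditions", and only if the checks have passed. Any increase in protein load will require fresh checks.

If SDS does not restore the free dye's peak, or if the blank or known binder fails, we will move to isothermal titration calorimetry or ultrafiltration with ICP-MS. Even when everything passes, SDS may unfold a protein and destroy its metal site. We will therefore confirm every result that our conclusions depend on, positive or negative, without dye or detergent.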